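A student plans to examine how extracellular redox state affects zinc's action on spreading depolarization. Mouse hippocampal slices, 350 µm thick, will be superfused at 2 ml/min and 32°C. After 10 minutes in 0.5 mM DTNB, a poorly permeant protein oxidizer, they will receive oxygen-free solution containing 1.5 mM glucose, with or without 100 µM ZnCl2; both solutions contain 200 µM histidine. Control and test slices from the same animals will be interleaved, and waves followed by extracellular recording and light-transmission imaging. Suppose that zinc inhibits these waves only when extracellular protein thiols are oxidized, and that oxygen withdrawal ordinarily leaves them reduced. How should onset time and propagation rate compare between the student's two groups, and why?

The outcome depends on both the oxidation and the zinc reaching the moment of wave initiation. DTNB diffuses through the extracellular space and converts accessible thiols to disulfides. Ten minutes is reasonable for a slice whose center lies 175 µm from either face. Free reagent then washes away, but the covalent changes remain. Reversing them requires a reductant, which oxygen removal does not itself supply. Thiols released by the tissue may undo some oxidation, but would have to undo most of it within the several minutes before the wave to abolish the effect. Partial loss is more plausible.

Zinc, meanwhile, is distributed among histidine, any phosphate, and tissue binding sites. A twofold excess of histidine leaves roughly 10 µM free in the bath, keeps the remainder soluble, and releases it as tissue takes zinc up. This should sustain micromolar exposure, although entry into the slice takes minutes and may limit the effect on onset.

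DTNB could itself delay or slow the wave, for instance by oxidizing NMDA receptors. Both groups receive it, however, so it cannot create a difference between them. It would have to nearly abolish the waves to obscure the comparison, which is unlikely under such strong metabolic stress.

The zinc group should therefore show later onset and slower propagation than the zinc-free group, with waves still occurring. DTNB pretreatment holds surface thiols in the oxidized state that permits zinc inhibition despite oxygen withdrawal. Demonstrating that oxidation is required would additionally need the same comparison without DTNB, where zinc should have little effect.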